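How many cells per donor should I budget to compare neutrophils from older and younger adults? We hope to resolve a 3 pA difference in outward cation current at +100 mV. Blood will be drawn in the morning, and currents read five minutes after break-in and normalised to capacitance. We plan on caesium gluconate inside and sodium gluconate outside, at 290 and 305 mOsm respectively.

A sample size depends on what is in the signal, and yours assumes that a background designed to be zero really is zero. Suppression usually leaves a remainder, which matters when the quantity of interest is tiny. Speech software set to cancel the natural variation in a speaker's vowels can leave about half of it in the headphones, probably because small processing errors rival the variation itself.

Your remainder is the "swelling-activated" anion current. Dialysis turns it on in neutrophils despite your extra 15 mOsm, and even gluconate carries it. Your readings will run high, and an age difference in anion current could pass for one in cation current, however many cells you patch.

Add 100 µM NPPB to every bath, having checked in perforated patch that it spares your current. Alternatively, use amphotericin perforated patch throughout, if nothing needs delivering by pipette. Estimate cell and donor variances from pilots under those conditions, and calculate your numbers from them.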